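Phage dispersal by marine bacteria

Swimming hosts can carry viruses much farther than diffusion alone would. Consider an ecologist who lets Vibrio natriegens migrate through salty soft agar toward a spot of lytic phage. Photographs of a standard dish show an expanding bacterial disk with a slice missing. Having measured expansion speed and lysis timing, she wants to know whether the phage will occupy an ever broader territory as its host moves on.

The missing slice contains attractant that nobody is consuming. Chemotactic cells on either side turn toward it, so initially straight borders can curve together. Where they meet, a lagging cusp can carry a narrow infection onward. Simulations suggest that its steep gradient hurries infected cells along while arriving susceptible cells sustain and confine the infection.

The essential measure is to provide enough space and time to see this. First transfer leading-edge cells repeatedly until their speed settles. Inoculate a corner of a 24-cm plate of 0.2–0.3% agar, deposit phage about 2 cm ahead, and prevent drying with mineral oil. Vary the dose between plates. Collect images for roughly 48 hours, subtracting each from the next to separate migration from later lysis. Transport is steady once the gap at the front holds its width and the infection matches the front's speed.

A reaction-diffusion-advection model needs two features to capture closure. Nutrient R and attractant a must be distinct fields, and infection must pass through L ≈ 1/CV² stages, where CV is the latent period's standard deviation divided by its mean. A combined resource or an exponential latent period can falsely preserve the open slice.

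Define f = R/(R+K), with growth half-saturation constant K, and set lysis rate to ηf and burst size to 1+βf. Infected cells consume and swim but do not divide. Drift is χ∇ln[(1+a/a₋)/(1+a/a₊)], where a₋ and a₊ bound the sensing range. Taper phage reactions off below one virion per grid cell. Calibrate χ and bacterial diffusion against front speed, compare successive shapes, and predict a fresh geometry with the parameters fixed.

Few host-phage pairs have been examined, so the large plate must decide for this one. Stiff agar or wide-angle collisions between fronts can stop transport. Infected cells may also need roughly four-fifths of normal chemotactic responsiveness, an estimate resting on simulation alone. This account covers days on uniform agar and excludes temperate phage and resistance evolution.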